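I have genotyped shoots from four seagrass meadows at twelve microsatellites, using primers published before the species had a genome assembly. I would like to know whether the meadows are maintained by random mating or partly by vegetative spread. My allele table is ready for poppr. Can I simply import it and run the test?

**Best answer:** Most people count every marker as a separate locus, but older panels can contain overlapping markers. These are inherited together yet shuffled separately by the test, which inflates the standardized index of association, r̄d, even under random mating. Clone correction cannot fix that.

Align your primers to the assembly first. Group nested, overlapping or adjacent markers, and keep the most reliably scored one from each group. Only then redefine genotypes, clone-correct and run `ia` with 999 permutations. Repeat with the alternative markers to confirm that your conclusion holds.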